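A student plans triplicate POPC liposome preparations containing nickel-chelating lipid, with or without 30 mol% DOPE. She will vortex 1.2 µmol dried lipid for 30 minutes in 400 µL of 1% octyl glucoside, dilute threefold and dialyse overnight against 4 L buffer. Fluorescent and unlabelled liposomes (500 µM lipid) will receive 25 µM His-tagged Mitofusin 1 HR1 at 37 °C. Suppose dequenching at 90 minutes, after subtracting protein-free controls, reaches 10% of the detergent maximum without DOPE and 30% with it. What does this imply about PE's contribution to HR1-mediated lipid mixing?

Dequenching reports dilution of fluorescent lipids into unlabelled membrane, so the comparison holds provided DOPE has not also changed something else enough to triple the response.

One possibility is that DOPE yields smaller liposomes, whose curvature favours fusion. During detergent removal, size is set by how far mixed micelles and bilayer fragments grow before closing, and composition can affect this. However, octyl glucoside dialysis generally gives fairly large vesicles with little curvature strain, and DOPE's small headgroup packs poorly in a tightly curved outer leaflet. Similar or larger vesicles are therefore more likely than the substantial shrinkage needed to explain a threefold difference. Light scattering could confirm this, but curvature is not the likeliest explanation.

Octyl glucoside could also linger and loosen the bilayers. It starts at about 34 mM and falls to 11 mM on dilution, below its critical micelle concentration of roughly 20–25 mM. Dialysing 1.2 mL against 4 L then gives about 3 µM at equilibrium. This detergent dialyses readily, and even a hundred times that residue would put only roughly one detergent molecule per hundred lipids into the assay membranes, in both preparations.

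The nickel lipid anchors HR1, but also concentrates an amphipathic peptide beside the dyes, where it might alter their fluorescence directly. Both compositions have the same anchor and peptide supply, so this should be largely shared, and a DOPE-specific effect worth 20% of the detergent maximum is unlikely. Spontaneous dye transfer and any protein-independent mixing caused by DOPE are already covered by the subtracted controls.

The result implies that 30 mol% DOPE enhances HR1-mediated lipid mixing, giving about three times the signal at 90 minutes, while PE is not essential for it. This fits the tendency of cone-shaped PE to favour helix insertion and fusion stalks, although the assay does not separate those mechanisms or distinguish hemifusion from full fusion.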